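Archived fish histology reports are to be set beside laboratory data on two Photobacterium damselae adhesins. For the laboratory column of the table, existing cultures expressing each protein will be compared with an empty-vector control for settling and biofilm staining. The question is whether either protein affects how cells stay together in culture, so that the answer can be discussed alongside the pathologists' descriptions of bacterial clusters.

Start from what produces each number. A settling reading changes when freely suspended cells sink differently, typically by clumping. Crystal violet measures material left on a surface after washing. Neither records how readily packed cells return to suspension. That property can change alone: in one P. damselae background, each of two adhesins delays pellet breakup with no detectable shift in either reading.

The missing measurement must therefore begin with packed cells. Equal inputs make pellets comparable, so spin 5 mL at OD600 0.5 for 5 minutes at 3,220 g and 4 °C. Roll the undisturbed pellets under their supernatant at 33 rpm at room temperature.

Each released cell adds turbidity. The fraction in suspension at time t is thus approximately F(t) = OD(t) / OD(total), with the total read after complete resuspension. Sample across two hours. When totals agree, a slower rise in OD means slower release. Nothing in this expression identifies what holds the pellet, so it cannot explain clusters in tissue.

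Add a column headed "resistance to dispersal", and fill it from three or more independent experiments before comparing with the histology.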